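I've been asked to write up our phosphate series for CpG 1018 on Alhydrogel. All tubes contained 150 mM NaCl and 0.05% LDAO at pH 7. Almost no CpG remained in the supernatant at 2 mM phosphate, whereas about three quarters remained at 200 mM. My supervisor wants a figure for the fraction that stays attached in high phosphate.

That missing quarter bothers me. At 200 mM phosphate, aluminum hydroxide should be negative, which I'll confirm by zeta potential without CpG. The unbound oligo is then exposed to enough LDAO to remove it, apparently by precipitation, even at neutral pH with nothing visible. An aluminum-free tube in the same buffer could lose CpG as well, so it can't be my only reference.

The effect rests on little evidence and isn't seen consistently elsewhere, so I'll test it. At both phosphate levels, I'll take replicate aluminum-free CpG with and without LDAO through our incubation and spin. Against matched blanks, concentration in mg/mL is A260/(25.6 × path length in cm). Recovery is the concentration with LDAO divided by that without.

If recovery is short, I'll rerun the series with detergent reduced or removed. Only where it is complete within error will I report binding as 1 − (supernatant/control). Some real adsorption may remain, but for now I'll call that quarter unrecovered.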